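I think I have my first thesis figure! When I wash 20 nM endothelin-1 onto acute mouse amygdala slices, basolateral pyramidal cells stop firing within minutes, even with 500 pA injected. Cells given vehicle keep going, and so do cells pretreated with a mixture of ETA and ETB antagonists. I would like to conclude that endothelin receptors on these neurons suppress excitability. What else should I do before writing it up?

Repeat the experiment at 200 pM before making that claim. Your dose is a hundred times higher, enough to constrict vessels in the slice and disrupt recordings until spikes disappear. Neither control excludes this, because vehicle leaves vessels alone and antagonists protect them too.

The safe range is only loosely established, so film a large vessel beside your cell and dilute further if it tightens. Look for 30 minutes with series resistance within 15% of its starting value. An interpretable result would be fewer spikes and a higher threshold current in cells that can still fire.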